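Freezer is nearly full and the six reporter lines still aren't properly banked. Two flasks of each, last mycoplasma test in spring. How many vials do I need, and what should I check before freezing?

Freeze six vials per line, three as untouched master stock and three as working stock. That makes 36, which fits in one 81-place box. Aim for 1 to 2 million cells in 1 mL each, which two T75s at 80% confluence usually cover. If space won't stretch, four per line will do for now.

Retest for mycoplasma first, because the spring result is too old. Run PCR on medium that has sat on dense cells for two to three days, ideally without antibiotics. If the result will be slow, freeze anyway and quarantine the vials until it arrives. Discard any positive line, or treat it in isolation if it is irreplaceable.

Check that each reporter still shows the expected signal and localisation, and that cells are growing actively with over 90% viability. Reselect or sort any line that has lost expression, and save a pellet for STR profiling if the lines are human.

Use complete medium with 10% DMSO, cool overnight at about 1°C per minute to minus 80°C, then transfer to liquid nitrogen. Log the line, passage, date and position, and put one master vial of each in another lab's tank.

Keep one flask of each going until a test vial, thawed a week later, has recovered with its reporter intact.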